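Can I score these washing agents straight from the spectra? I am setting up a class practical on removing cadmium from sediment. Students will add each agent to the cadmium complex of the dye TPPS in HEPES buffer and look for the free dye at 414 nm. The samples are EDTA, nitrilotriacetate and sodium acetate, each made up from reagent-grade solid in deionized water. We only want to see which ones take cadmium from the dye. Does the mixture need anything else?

Your buffer is fine as it is, and you can read the spectra in the usual way.

The mixture needs an additive when the sample contains protein. Proteins can bind metal-free TPPS and move its absorbance from 414 nm toward the cadmium complex at 432 nm, hiding the fact that dye was released. In that case you include 0.1% SDS to suppress the interaction. Your samples are pure small molecules in water, so there is no protein to hold the dye and no reason to add detergent.

1. Make up 50 mM HEPES–NaOH at pH 8.0 with TPPS and cadmium sulfate, aiming for final concentrations of 2 µM and 6 µM respectively. Wait until the 432 nm band is steady.
2. Bring each agent's stock close to pH 8.0, because a pH change can disturb the complex by itself.
3. Add the agents to separate portions at the same concentration, comfortably above that of the cadmium. The reagent contains surplus metal, which could fill a small dose of chelator without any dye being freed.
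4. Prepare a blank with an equal volume of water. Prepare dye without cadmium too, so that students can see what complete release would look like.
5. Scan everything from 400 to 450 nm after the same waiting time, and scan again later to catch slow changes. EDTA serves as your positive control.
6. Score an agent as positive when absorbance rises at 414 nm and falls at 432 nm relative to the blank.

If EDTA works and another agent leaves the spectrum unchanged, students can conclude that it did not remove detectable cadmium from the dye at that dose and in that time. It could still bind weakly, and these scans do not give binding constants. Collect all the solutions as cadmium waste.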